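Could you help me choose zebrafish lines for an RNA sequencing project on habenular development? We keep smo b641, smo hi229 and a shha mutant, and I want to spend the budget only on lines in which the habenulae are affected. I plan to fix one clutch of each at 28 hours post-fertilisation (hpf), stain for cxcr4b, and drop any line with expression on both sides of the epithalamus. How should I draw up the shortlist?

Move the fixation to 36 hpf before you drop anything. At 28 hpf, smo b641 embryos still have a cxcr4b patch on either side of the midline, so your rule would reject that line. Those cells are probably pineal projection neurons. Even wild types have at most a few recognisably habenular cells at that age, on the left.

1. Split each clutch, fixing mutants and stage-matched siblings at 36 and 48 hpf. Matching matters because a delayed embryo can appear to lack habenulae.
2. Stain the younger set for cxcr4b. Check that the eyes are labelled, then grade the lateral habenular domains, leaving the pineal out.
3. Stain the older set for brn3a to confirm whether habenular neurons form, with the tectum as your staining control.

Nearly all smo hi229 mutants lack habenular cxcr4b at 36 hpf, which makes them a useful reference. Loss in shha mutants can be partial, so include a grade for reduced expression. Shortlist the lines whose habenular signal is reduced or missing in these later stains.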